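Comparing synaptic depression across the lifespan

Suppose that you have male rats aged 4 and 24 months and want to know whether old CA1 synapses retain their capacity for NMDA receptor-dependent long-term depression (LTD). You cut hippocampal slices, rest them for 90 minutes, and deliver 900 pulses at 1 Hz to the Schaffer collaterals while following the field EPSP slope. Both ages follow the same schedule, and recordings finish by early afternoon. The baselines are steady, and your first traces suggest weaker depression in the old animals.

A steady baseline does not show that a slice is ready for LTD. The response to 1 Hz stimulation can take hours after slicing to develop, and it develops more slowly in old tissue. At four hours, expect aged slices to show half the adult depression or less. By six hours, most of that gap may have closed. An identical schedule can therefore produce an age deficit even when capacity is similar.

1. Record the dissection time as zero.
2. Keep slices for at least five hours at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep the calcium/magnesium ratio above 1.5, since equal concentrations delay and weaken LTD.
3. Submerge a slice in this solution at 25–28°C. Allow at least 10 minutes for settling and at least 10 for baseline.
4. Begin the train 5–7 hours after dissection, with start times balanced between ages. Expect about two slices per rig.
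5. Calculate percentage LTD as 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

These timings come from one laboratory and may shift with warmer baths, higher calcium or other protocols. Before the main experiment, plot pilot LTD against time since dissection for each age, and settle on a window in which both curves are flat. Test the age-by-time interaction with slices nested within rats, and verify that 80 µM D-APV blocks LTD in that window.

If there is an early deficit, try 100 µM D-serine on separate slices. Rescue suggests weak co-agonist site activation. Leave it out of routine recordings, where it can push late aged LTD above the adult level.

Nobody knows which window best represents the living brain, and waiting could hide a real deficit. For general claims about aging, report 3–5 and 5–7 hours separately.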